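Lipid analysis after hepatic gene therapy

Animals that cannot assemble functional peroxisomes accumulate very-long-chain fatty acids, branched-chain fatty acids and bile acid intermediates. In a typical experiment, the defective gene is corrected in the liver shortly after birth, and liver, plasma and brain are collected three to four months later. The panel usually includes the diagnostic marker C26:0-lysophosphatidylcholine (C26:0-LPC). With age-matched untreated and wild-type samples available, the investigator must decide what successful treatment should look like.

Expecting everything to normalize can make an effective treatment appear to fail. In particular, C26:0-LPC can remain at untreated levels in both plasma and liver while total hepatic C26:0 approaches normal. The total is measured after hydrolysis and hides the behavior of minor species. LPC reflects its own synthesis, remodeling, breakdown and clearance, and possibly delivery from uncorrected tissues.

Write a prediction for each pool according to its sources and turnover. Dietary phytanic and pristanic acids should normalize in liver and plasma, as should C27 bile acid intermediates in liver. Total very-long-chain fatty acids, largely made within the body, should recover in liver and remain unchanged in brain. In plasma, expect a substantial fall in total C26:1 but only a mild one in total C26:0. For C26:0-LPC, expect essentially none.

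For every marker that separates the controls, report fractional rescue, (untreated − treated) / (untreated − wild type), with a confidence interval. Suspect inadequate correction when editing, the peroxisomal protein ABCD3, histology and responsive lipids are also poor. These expectations derive from one mouse model through 16 weeks, so later sampling is needed to learn whether the elevation lasts.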